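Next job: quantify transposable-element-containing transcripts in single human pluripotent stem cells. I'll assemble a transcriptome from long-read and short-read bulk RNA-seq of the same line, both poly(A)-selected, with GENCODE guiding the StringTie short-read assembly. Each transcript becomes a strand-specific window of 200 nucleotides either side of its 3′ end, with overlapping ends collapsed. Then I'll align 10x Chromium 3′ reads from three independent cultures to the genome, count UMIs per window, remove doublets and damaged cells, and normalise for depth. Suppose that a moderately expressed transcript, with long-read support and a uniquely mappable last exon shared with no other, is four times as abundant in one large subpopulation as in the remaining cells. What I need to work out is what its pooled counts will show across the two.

If this gave a wrong answer despite clean cell filtering and agreeing cultures, I would look first at how reads are assigned to windows, because an error there would repeat in every culture. Chromium reads often fall a few hundred bases upstream of the poly(A) site, so your window will miss some, and priming at internal A-rich stretches can divert others. But those losses depend on sequence and library preparation, which both subpopulations share. They lower the counts while preserving the ratio.

The other hidden failure would be counting something else in the window, such as a related repeat or a neighbouring transcript. Background equal to the lower group's signal would reduce fourfold to 2.5-fold. That is unlikely here, since the last exon is uniquely mappable and unshared, counting is strand-specific, and long reads support the end. Ambient RNA should cause only slight compression in a healthy preparation.

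Expect about four times the depth-normalised pooled count in the high subpopulation, in each culture, assuming broadly similar total RNA per cell. Individual cells will often show zeros, but pooling large groups overcomes that. Compare counts per million UMIs, since raw sums also reflect the number of cells in each group.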